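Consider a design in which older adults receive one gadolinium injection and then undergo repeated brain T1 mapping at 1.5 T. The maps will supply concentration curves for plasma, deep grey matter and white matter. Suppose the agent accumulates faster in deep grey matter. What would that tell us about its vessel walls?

Tissue holds circulating and escaped agent. With slow leakage and negligible return,

Ct(t) = vp·Cp(t) + PS·∫Cp dt,

where Ct and Cp are tissue and plasma concentrations. Dividing by Cp gives a line with intercept vp (plasma volume) and slope PS (permeability times surface). For cylindrical vessels, surface is proportional to vp/radius, so adjusting for vp cannot isolate permeability.

PS and vp often rise together in older brains at 3 T, but labs' results differ, so check yours. Matching depth where possible, report vp and paired contrasts with and without adjustment. Conclude only that more leaks per tissue volume.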